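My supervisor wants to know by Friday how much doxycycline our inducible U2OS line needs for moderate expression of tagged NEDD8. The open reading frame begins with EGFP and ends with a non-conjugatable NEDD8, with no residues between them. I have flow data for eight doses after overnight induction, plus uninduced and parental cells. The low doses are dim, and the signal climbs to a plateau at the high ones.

NEDD8 touching GFP in a mammalian cell makes me stop and look at the order. Fluorescence is suppressed when non-cleavable NEDD8 is attached directly to GFP's N-terminus. With that layout, dim cells could hold plenty of protein, and I would want a spacer and a comparison of signal with band intensity.

Here EGFP comes first, which puts NEDD8 at its C-terminus. That arrangement is not known to lose fluorescence, so I can keep the construct and treat this as an ordinary titration.

I will apply the same intact-cell and singlet gates to every file, subtract the parental mean, and plot corrected fluorescence against log dose. The uninduced sample tells me how leaky the promoter is. Fractional induction is (sample − uninduced)/(plateau − uninduced), and I want a dose near one half. I will also inspect the histograms, since a middling mean can come from a mixture of fully on and fully off cells. If the population shifts together, that dose is my recommendation.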